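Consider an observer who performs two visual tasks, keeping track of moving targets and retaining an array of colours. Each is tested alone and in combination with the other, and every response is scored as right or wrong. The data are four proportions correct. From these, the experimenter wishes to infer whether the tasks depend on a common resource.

Suppose, as a simple model, that a shared resource totals 1. Tracking receives a fraction a, and memory receives 1−a. Let f and g be increasing functions giving their log odds of success, ln[p/(1−p)].

Subtracting dual from single performance gives a tracking cost of f(1)−f(a) and a memory cost of g(1)−g(1−a). As a approaches 1, the tracking cost vanishes although the resource is fully shared.

Inserting tracking into the memory delay can encourage this allocation, since the colours merely wait while tracking demands attention. Calibration matches f(1) to g(1) but does not fix a. Neither does reporting tracking first.

The design must therefore give neither task a privileged position. Start both together, display both probes together, and only then request one randomly chosen answer. Neither task can safely be dropped, and no earlier response interferes. Estimate both costs per observer against below-ceiling baselines with identical displays.

Two positive costs show mutual interference without identifying the shared stage. Equal timing does not guarantee equal priority, so a one-sided cost still warrants caution.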